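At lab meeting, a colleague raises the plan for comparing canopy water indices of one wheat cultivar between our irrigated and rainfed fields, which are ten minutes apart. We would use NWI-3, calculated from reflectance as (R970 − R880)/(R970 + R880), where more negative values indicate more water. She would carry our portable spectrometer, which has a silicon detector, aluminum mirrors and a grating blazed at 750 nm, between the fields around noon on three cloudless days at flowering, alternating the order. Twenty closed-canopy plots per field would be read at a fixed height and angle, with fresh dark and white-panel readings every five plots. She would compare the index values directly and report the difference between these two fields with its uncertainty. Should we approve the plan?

The difference I expect between irrigated and rainfed wheat is perhaps a few hundredths of an index unit, so I need to know whether anything could shift one field against the other by that much.

Silicon is losing sensitivity at 970 nm, aluminum reflects somewhat less well in the 800s, and the grating is past its peak. But these losses affect panel and canopy alike and divide out. A closed canopy reflects around 40% of the near infrared, so at noon there should be ample signal.

Second-order light is more interesting. This grating could send 485 nm light to the 970 nm position, and 440 to 880, if there is no blocking filter. The panel is bright in blue while leaves are dark, so that error would survive referencing. Suppose it lowered the ratio of the two reflectances by a hefty 10%. The index is nearly half the logarithm of that ratio, so both fields would move by about −0.05. True values of −0.06 and −0.04 would become about −0.112 and −0.092, leaving the gap at 0.02. Unequal blue reflectance could leave a residue, but a difference of one percentage point would contribute only around 0.001. That would matter little to a comparison made on one instrument.

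What about drift? Silicon's response near 970 nm changes with temperature, and atmospheric water vapour absorbs nearby. However, five plots take only minutes, so fresh dark and white readings should keep up with both, and alternating the order works against any steady time trend. The sun moves only a few degrees during the drive. Closed canopies largely hide the wet or dry soil, while cultivar and viewing geometry are held constant.

Finally, one field per regime could not establish a general irrigation effect, but she proposes only to report how these two fields differ in the index. Twenty plots each over three days supports that claim.

I am confident that none of these effects threatens her comparison, and I would approve the plan as it stands.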